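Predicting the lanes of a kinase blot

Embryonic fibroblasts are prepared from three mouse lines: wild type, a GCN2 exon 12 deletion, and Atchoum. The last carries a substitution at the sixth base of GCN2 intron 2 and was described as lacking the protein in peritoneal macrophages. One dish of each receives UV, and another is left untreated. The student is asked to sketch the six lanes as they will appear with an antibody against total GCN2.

Draw bands in both wild-type lanes and both Atchoum lanes, allowing that the latter may be weaker. Leave only the deletion lanes empty. Copying the macrophage result gives the wrong sketch, because Atchoum fibroblasts contain GCN2 with or without UV. A change beyond the first two intron bases can permit some correct splicing, and in-frame exon skipping can also give nearly full-sized protein. Whenever such an allele is used in a new cell type, assume that protein remains until those cells have been tested on one membrane with matched wild-type and validated deletion cells.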